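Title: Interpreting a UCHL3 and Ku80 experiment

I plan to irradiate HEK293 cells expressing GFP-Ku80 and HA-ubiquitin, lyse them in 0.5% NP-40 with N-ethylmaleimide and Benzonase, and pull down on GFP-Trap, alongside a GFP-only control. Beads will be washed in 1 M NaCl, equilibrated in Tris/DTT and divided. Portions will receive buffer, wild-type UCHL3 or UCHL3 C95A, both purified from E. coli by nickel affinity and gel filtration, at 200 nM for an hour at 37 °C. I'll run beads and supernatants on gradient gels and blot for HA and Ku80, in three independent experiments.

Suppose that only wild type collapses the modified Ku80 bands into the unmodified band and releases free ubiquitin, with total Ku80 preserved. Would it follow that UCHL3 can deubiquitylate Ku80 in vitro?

My first question is whether anything other than UCHL3 could be doing the cutting. A cellular deubiquitylase might travel with Ku80, but N-ethylmaleimide irreversibly blocks the cysteine enzymes, and 1 M NaCl should remove most passengers. Any survivor would also act in the buffer and C95A portions. A bacterial contaminant should likewise appear in the similarly purified mutant, and general proteolysis would not neatly restore full-length Ku80 while preserving its total amount. Leftover N-ethylmaleimide could inhibit UCHL3, but washing and DTT deal with that, and it could not explain a positive result.

Next I wonder whether the ubiquitin is really attached to Ku80. Ku70 can remain bound through high salt, so losing HA signal alone would be ambiguous. Here, however, the slower bands detected by the Ku80 antibody collapse into the unmodified band, which stripping a partner would not cause. Benzonase also reduces proteins bridged by DNA. Modification of the tag is conceivable, but the GFP-only pull-down gives a reasonable check on that.

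UCHL3 also recognises NEDD8, so I consider whether the shift could reflect deneddylation. That alone would not release free ubiquitin, and the HA blot shows whether ubiquitin leaves the shifted species. The enzyme's crossover loop favours small or flexible leaving groups, which might make me doubt that the experiment will work, but it would not overturn cleavage once observed. Finally, 200 nM enzyme for an hour is fairly generous, and bead-bound protein may be unusually accessible. Those points limit claims about efficiency, selectivity or activity in cells, none of which is being made.

I would go ahead as planned and, given that result, conclude that UCHL3 can deubiquitylate Ku80 in vitro. Dependence on the catalytic cysteine, recovery of unmodified Ku80 and release of ubiquitin all support the same reading, and I am quite confident that the risk of being misled is small.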